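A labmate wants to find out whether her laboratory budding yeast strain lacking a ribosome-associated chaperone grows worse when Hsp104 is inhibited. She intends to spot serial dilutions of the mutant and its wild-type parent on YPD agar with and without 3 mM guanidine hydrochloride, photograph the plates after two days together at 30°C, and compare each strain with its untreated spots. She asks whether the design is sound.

The design is sound. This assay misleads when the plates grow at about 22°C, because 3 mM guanidine then inhibits even wild-type laboratory yeast on rich agar, and weak spots are unsafe evidence of a mutant defect. Her plates will grow at 30°C, where that dose barely affects the wild type. She already has the parent and the drug-free plates alongside, so a loss of growth peculiar to the treated mutant can be read in the usual way. She should pour the plates and run the assay as planned.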